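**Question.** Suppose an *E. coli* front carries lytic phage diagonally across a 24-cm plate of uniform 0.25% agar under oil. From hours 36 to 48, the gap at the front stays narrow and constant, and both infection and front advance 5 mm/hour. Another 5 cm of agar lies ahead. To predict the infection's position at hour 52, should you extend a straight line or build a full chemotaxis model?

**Model answer.** Projecting a trend is risky when moving cells reshape the gradient that guides them. Early on, attractant left by killed bacteria pulls the flanks inward, so a widening sector can reverse and close. That error depends on measuring while the shape is still developing.

Here the width has plateaued and the two speeds match, which together mark stable transport. The agar ahead is unchanged, and the wall will not be reached. A full model is therefore unnecessary. Extend the line: four hours at 5 mm/hour puts the infection 2 cm farther on.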